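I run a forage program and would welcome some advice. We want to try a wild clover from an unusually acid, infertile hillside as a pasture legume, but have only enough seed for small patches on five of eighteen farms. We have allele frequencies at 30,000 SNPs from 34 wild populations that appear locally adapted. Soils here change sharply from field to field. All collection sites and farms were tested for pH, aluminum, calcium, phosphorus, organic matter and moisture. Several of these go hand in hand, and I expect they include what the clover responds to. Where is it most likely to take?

Estimate the genetic effects of each soil property in its own model, and only afterward bring them together to score the farms. The standard analysis would enter all six in one latent factor mixed model. But pH, aluminum and calcium carry overlapping information, and 34 populations cannot reliably settle how much belongs to each. The resulting noise can leave you worse off than simply matching soil tests. Fitting them individually repeats some shared signal, which is likely a price worth paying here.

First, center and scale the soil values from the wild sites, and convert the farm values using those same constants. Call the wild-site table X.

Second, filter SNPs for quality and frequency only, and call the frequency table Y. Inspect its principal components to choose K, the number of latent factors representing population structure.

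Third, load LEA in R and call `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` six times, once per property. Place the outputs side by side as B, which has a row for each of your L SNPs.

Fourth, write each farm's six scaled differences from the hillside as d, and compute its geometric genomic offset, dᵀBᵀBd/L. This preserves the cross-products between properties that adding six separate scores would miss. The five lowest farms are your candidates, although the values give no percentage chance of success.

Finally, test how firm that choice is, because this approach has yet to be validated with real sowings. Compare it with squared Euclidean soil distance and with offsets from jointly fitted soil principal components, keeping about 95% of variance and projecting the farms onto them. Recalculate after removing each population, and favor farms that do consistently well. If you come to suspect that your soil tests are only proxies for something unmeasured, separate fitting is unproven, and the principal component version deserves more consideration.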